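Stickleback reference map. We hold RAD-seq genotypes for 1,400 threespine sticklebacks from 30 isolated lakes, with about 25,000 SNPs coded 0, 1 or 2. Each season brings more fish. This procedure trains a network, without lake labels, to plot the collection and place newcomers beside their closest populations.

1. Make two views of each fish for contrastive training. For every view in every batch, draw separate flipping and masking rates uniformly from 0 to 0.99. Unrealistic rates are acceptable.
2. Flip markers at the first rate: homozygotes become 1, and heterozygotes become 0 or 2 equally often. This step matters most. Masking resembles RAD dropout, but alone it can roughly quadruple assignment error, however heavily applied. Possibly the untouched calls let the network fingerprint individuals.
3. Mask at the second rate, then one-hot encode four states so that missing calls stay distinct.
4. Use two convolutional and three dense layers with a unit-length 3D output, giving a sphere to plot in equal-area projection.
5. Pull views a and p together, away from other fish n. Center each triple on (a+p+2n)/4, divide by its largest length, and minimize log(1 + Σₙ[exp(a·n − a·p) − exp(−2)]).
6. Because the evidence is narrow, cross both maxima at 0, 0.5 and 0.99 over several seeds, classifying held-out fish by their three nearest training neighbors.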